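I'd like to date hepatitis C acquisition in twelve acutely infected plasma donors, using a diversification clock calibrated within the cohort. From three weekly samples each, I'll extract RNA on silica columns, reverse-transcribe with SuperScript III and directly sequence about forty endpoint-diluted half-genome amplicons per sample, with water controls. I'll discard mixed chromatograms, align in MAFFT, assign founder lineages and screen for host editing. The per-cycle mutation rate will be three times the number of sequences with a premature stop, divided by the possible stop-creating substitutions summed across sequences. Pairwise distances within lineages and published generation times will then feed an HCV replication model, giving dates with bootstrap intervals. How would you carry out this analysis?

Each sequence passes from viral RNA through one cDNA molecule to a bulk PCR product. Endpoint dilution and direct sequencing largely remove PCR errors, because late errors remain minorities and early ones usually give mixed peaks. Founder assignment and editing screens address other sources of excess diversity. The stop-codon formula, however, counts sequences, whereas a mutation rate concerns events. Are the two the same here? Only if a genome with a stop never leaves descendants. An infected cell holds many viral RNAs, so intact genomes might supply the missing proteins and let a defective one be copied and packaged. One mutation could then appear in several sequences, even in different weeks.

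Such copies would be recognisable. With about 120 sequences per donor, roughly 600 stop-creating substitutions per sequence and a rate near one in 100,000 for each, the expected number of chance matches is about 0.0004 per donor. Outside editing hotspots, identical stops therefore point to common descent. Because stops are rare, even a few copies would inflate the rate and make infections look too recent.

Keep the sequencing workflow, but count independent events. Set aside any edited sites, pool each donor's three visits, and count each stop once per position, substitution and founder lineage, keeping every sequence in the denominator. Carry that rate's Poisson uncertainty into the dates, noting that it may still run high because reverse transcription errors remain.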